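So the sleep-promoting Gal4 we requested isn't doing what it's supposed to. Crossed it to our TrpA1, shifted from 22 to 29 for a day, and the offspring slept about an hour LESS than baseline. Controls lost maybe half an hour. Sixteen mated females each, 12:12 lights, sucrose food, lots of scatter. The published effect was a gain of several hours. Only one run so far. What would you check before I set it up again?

I'd first suspect that the neurons weren't activated enough, or that one stock isn't what it should be. Losing a little sleep at 29°C is normal, and with sixteen scattered flies, a half-hour difference from controls is probably noise. A gain of several hours should still have shown, so check these before repeating:

1. Check the temperature at the tubes. Put a logger beside the monitors, since they can run cooler than the display. Some drivers need 30 to 31°C, so use the paper's setting and try 31°C if 29°C fails.
2. Test both stocks. Cross your TrpA1 to a driver with an obvious response, such as the glutamatergic driver OK371, and look for rapid paralysis around 32°C. Cross the new Gal4 to UAS-GFP and compare with the published pattern. Replace whichever fails, and confirm that you selected against any balancers in the offspring.
3. Match the published conditions. Sex, mating status, food and the TrpA1 insertion can all change the effect. Mated females sleep less by day and are sensitive to diet, so add males if you're unsure what to match.
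4. Replot day and night separately, in 30-minute bins. Heat tends to increase daytime sleep and cut night sleep, so totals can hide an effect. Also check that baseline sleep left room for a gain.

The logger and replot take a day, and you can start the test crosses alongside the repeat. I'd raise the flies at 21 to 22°C and load 32 per genotype and sex at three to five days old, with both outcrossed parental controls mixed across monitors. Allow two settling days, two baseline days, 24 hours of heat from lights on, and two recovery days. Compare each fly's change from baseline across genotypes.

If both stocks pass and 31°C still does nothing, ask the originating lab for their TrpA1 stock and exact protocol, or try CsChrimson with retinal feeding to avoid heat altogether.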